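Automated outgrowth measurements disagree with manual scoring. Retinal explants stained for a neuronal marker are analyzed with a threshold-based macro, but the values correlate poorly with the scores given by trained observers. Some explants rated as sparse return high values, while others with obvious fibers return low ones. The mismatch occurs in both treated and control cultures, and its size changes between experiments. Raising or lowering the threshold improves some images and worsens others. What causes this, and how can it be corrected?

Most likely, the macro and the observers are measuring different things. Thresholded area rewards anything broad and bright, including migrating glia, debris and the halo around the explant, whereas thin, faint axons contribute few pixels or vanish altogether. No single threshold can fix both errors. Variation in staining, focus and background probably explains the shifts between experiments.

To confirm this, overlay the masks on about ten of the worst mismatches. Selected patches containing nuclei suggest migrating cells, which a GFAP or vimentin stain can help identify. A bright rim indicates a poor explant outline, and missing fibers indicate low contrast or poor focus.

Then make the macro select by shape. In Fiji, subtract the background, mask the explant with a small fixed margin, and enhance fibers with Tubeness or Ridge Detection. Remove compact objects, skeletonize, and measure total length or Sholl crossings at 250, 500 and 1,000 µm from the tissue edge. Crossings beyond the cellular halo are usually the more reliable measure. If your marker is βIII-tubulin, some glia express it too and their long processes can pass a shape filter, so check that the counted fibers are GFAP-negative, especially after ischemia.

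Keep acquisition settings constant, avoid saturation, and include controls in every staining batch. Tune the macro on one image set, then lock it and validate it against blinded manual counts on 20 to 30 new images spanning groups and experiments. If agreement remains poor, train a pixel classifier in ilastik, or count ring crossings manually for a small study.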